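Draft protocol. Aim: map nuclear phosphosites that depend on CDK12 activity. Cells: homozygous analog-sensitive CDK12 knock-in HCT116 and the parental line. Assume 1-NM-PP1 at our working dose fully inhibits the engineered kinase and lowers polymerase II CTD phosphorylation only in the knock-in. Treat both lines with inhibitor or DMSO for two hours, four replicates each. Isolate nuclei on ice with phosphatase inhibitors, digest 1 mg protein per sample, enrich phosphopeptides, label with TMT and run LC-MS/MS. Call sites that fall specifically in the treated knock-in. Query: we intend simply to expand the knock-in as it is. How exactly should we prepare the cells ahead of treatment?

The first thing to settle is whether anything about this knock-in calls for special handling. Residual wild-type CDK12 would mask inhibition, but the line is homozygous and you have stipulated full inhibition with a selective CTD response. The edit is genomic, so it needs neither induction nor continued selection, and I see no reason to reclone.

The enlarged ATP pocket could weaken the kinase somewhat, and a clone can differ from its parent at baseline. However, each line has its own DMSO control, while the treated parent captures off-target drug effects. Cell cycle redistribution and the loss of long DNA repair gene products should be small at two hours, so synchronisation would probably add more disturbance than it removes. TMT labels peptides after harvest, which means no metabolic labelling or special medium is required.

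That leaves yield. Nuclei hold only part of the cell's protein, so 1 mg will take a few tens of millions of cells. Two or three 15 cm dishes per sample is a reasonable allowance, and HCT116 grows readily enough to supply sixteen samples.

I am fairly confident you can expand the knock-in as it is. Grow both lines from low-passage, mycoplasma-free stocks in the same medium, such as McCoy's 5A with 10% serum, keeping four separate replicate cultures of each. Split each culture into paired drug and vehicle dishes about two days ahead, aiming for roughly 70% confluence at treatment. Then add inhibitor or an equal volume of DMSO directly to the existing medium, staggering the additions so that every dish reaches the ice at two hours.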